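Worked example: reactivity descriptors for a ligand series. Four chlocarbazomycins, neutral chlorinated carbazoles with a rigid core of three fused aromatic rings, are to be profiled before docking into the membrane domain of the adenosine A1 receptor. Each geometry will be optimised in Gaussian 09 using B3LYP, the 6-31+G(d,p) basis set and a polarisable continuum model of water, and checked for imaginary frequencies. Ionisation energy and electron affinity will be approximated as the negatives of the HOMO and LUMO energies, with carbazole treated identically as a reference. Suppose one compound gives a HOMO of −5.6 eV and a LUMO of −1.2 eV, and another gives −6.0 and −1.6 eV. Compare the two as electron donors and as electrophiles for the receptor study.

Let's call the compounds A and B and put the numbers up. A has an ionisation energy of 5.6 eV and an electron affinity of 1.2 eV, while B has 6.0 and 1.6 eV. Both gaps are 4.4 eV, so hardness, taken as half the gap, is 2.2 eV for each. Electronegativity, the mean of the two energies, is 3.4 eV for A and 3.8 eV for B. Squaring that and dividing by twice the hardness gives electrophilicity indices of about 2.6 and 3.3 eV.

Now we ask whether the errors cancel. We modelled water, whereas a membrane pocket is less polar. To reverse the ranking, changing the medium would have to shift one compound's orbitals by more than 0.4 eV relative to the other's. These are neutral molecules with the same rigid core, so we expect shifts of roughly a tenth or two of an electronvolt, mostly in the same direction. The difference between those shifts should be smaller still.

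B3LYP orbital energies are also poor absolute ionisation energies and affinities, potentially off by an electronvolt or more. But that error is largely shared across closely related aromatic systems treated identically, so the comparison survives.

We therefore report A as the better electron donor, by about 0.4 eV, and B as the stronger electrophile, by about 0.65 eV on the index, with equal hardness. We expect that order to hold in less polar surroundings. These are relative electronic descriptors to carry into docking, and they do not by themselves tell us which compound binds the receptor more tightly.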